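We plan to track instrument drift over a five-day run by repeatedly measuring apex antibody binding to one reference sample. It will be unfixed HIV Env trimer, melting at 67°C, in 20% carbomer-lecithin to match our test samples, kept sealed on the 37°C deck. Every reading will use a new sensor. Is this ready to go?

Sensor wear is the usual objection, but you use a new one each time.

What concerns me is that your fixed point is a mixture left warm for days. Such material can keep changing, and its decline gets blamed on something else. The enzyme ACE2 loses its purification tag during culture, probably by self-trimming, and the result looks like poor expression.

Your fading reference would look like drift, and correcting for it would inflate later results.

At 37°C, carbomer-lecithin can eliminate detectable binding to thermostable, unfixed Env within three days, by an unknown mechanism. Switching to a CD4-binding-site antibody won't help, because that signal goes with the apex. Even saponin complexes leave only about half after a week. Keep single-use frozen aliquots without adjuvant instead, and mix each one at the same short interval before reading it.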